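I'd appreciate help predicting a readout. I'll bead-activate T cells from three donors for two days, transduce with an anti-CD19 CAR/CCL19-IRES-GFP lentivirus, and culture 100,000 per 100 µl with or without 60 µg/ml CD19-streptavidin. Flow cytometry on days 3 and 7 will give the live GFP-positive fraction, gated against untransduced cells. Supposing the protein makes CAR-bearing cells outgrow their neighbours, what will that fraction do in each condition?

Let's start with what the cytometer sees, which is green fluorescence inside live cells. GFP is translated from the vector transcript, so it marks transduced cells and their descendants. CD19-streptavidin can occupy the CAR or pull it off the surface without hiding that signal, and because the vector is integrated, division does not dilute the label away.

What else could move cells into our gate? Stimulated T cells grow larger and more autofluorescent, and they can express more from the vector promoter, lifting dim IRES-driven GFP over the threshold. With no outgrowth at all, we might therefore see a small rise. To mimic a change from, say, 30% to 50%, though, a fifth of all cells would have to be sitting just below the gate. That is unlikely with reasonably separated populations, and we would see it as a sliding peak. GFP carried over with the virus could also add some early signal, but it fades and is shared by both conditions.

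We should also ask whether the neighbours keep pace. They have been bead-activated and share any cytokines released, so they will divide too, while CCL19 mainly affects migration. That can soften the enrichment, but we have supposed that CAR-bearing cells grow faster, and any net advantage raises their share. For illustration, one extra doubling takes 30% to about 46%, and two take it to about 63%.

So with CD19-streptavidin we expect the live GFP-positive fraction to rise, perhaps only modestly above the untreated culture on day 3 and more clearly by day 7, given normal feeding and splitting. Without the protein it should stay near the initial transduction level, with a little drift as expression settles.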